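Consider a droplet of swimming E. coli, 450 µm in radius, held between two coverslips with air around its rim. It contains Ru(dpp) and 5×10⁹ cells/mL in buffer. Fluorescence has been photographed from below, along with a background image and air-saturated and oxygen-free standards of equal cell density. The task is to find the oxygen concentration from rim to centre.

Such images arise because oxygen quenches the dye, so respiration brightens it. This relationship misleads when a droplet's centre turns anoxic, since cells there stop swimming, sink and dim the signal. That requires a radius greater than the oxygen penetration length, which is about 300 µm at 8×10¹⁰ cells/mL in buffer and varies inversely with the square root of density. Here it is about 1.2 mm, so the centre stays aerated.

Convert the whole droplet as usual. Subtract background and apply c/c_sat = (F₀/F − 1)/(F₀ − 1), where F and F₀ are the sample and oxygen-free intensities divided by the air-saturated intensity.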